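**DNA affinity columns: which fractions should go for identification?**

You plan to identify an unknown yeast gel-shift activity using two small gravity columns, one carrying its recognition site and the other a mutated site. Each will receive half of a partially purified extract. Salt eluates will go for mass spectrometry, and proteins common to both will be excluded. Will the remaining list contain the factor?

Wild-type DNA resin removes much of a specific factor from solution, while mutant resin lets most through. The little that mutant resin retains can nevertheless get the factor excluded, and heavy background can obscure it. Suspect trouble if the control eluate shifts your probe or the list lacks clear leaders.

Save both flow-throughs and load each onto a fresh column of the opposite type. The final mutant column then sees little factor. If the first columns also trap sticky proteins, the list may shorten too.

This approach comes from bead purification of a fly factor, so treat any advantage on your columns as something to check. Use a small load and four equal resin beds. Wash with increasing salt, elute with 1 M KCl, and compare all four eluates by gel shift and silver stain. The first pair shows what one pass achieves.

If the second pair has less background or control activity and retains most wild-type activity, scale it up, subtract the control, and rank by spectral count. Otherwise, submit single-pass eluates.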